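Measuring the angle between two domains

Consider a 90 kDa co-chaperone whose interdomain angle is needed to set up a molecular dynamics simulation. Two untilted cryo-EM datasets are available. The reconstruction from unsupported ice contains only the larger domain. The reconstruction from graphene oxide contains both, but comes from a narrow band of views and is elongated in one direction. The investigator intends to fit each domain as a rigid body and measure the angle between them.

Directional blurring can bias a rigid-body fit, so the missing views must be supplied before the angle is measured. They may already be on disk. A one-domain reconstruction shows what most particles look like, while a minority may retain both domains and lie differently from those on graphene oxide.

To find them, begin with the unfiltered unsupported stack. Exclude the populous one-domain classes and divide the remainder into a larger number of 2D classes, repeating until no additional two-domain views appear. Accept a class for its secondary structure and visible second domain, regardless of its size. Selection in 3D can be less discriminating. Where the orientations prove complementary, combine the intact particles from both preparations, eliminate duplicates and refine jointly.

Experience with this procedure is limited, so verify angular coverage, directional resolution and the expected helix count. A weakened second domain calls for stricter selection. If recovery fails, a trial at 30–35° tilt is reasonable, although tilting reduces signal and its benefit varies. Measure the angle only when both domains are well defined in all directions.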